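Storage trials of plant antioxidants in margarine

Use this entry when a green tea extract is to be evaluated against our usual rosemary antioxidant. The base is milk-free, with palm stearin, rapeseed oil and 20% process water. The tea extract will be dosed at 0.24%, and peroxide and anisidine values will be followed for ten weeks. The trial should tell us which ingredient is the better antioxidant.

1. Read the extract's specification, noting any acids and carriers. Do not infer pH from the catechin content. Catechins have a first pKa around 8–9, but a commercial green tea extract at about 0.2% drops the water phase of this kind of margarine from nearly pH 8 to a little over 4.

2. Calculate the concentration in the water. Divide grams of extract per kilogram of margarine by litres of water per kilogram. Here, 2.4 ÷ 0.20 gives 12 g/L. Testing at 2.4 g/L would make the solution five times too dilute.

3. Dissolve the lot at that concentration in process water, and measure its pH beside the same water without extract. This is the reading on which the design rests. The known drop belongs to one product, so each brand and lot needs its own measurement. Do not substitute deionized water, because buffering determines how far pH moves.

4. Plan the batches around that reading, which serves whether the acid is native or added. Prepare the tea batch, an ordinary blank, and a blank and a rosemary batch both adjusted to the tea solution's pH. Without matching, antioxidant and acidity change together. Low pH stabilizes catechins and generally raises iron and copper solubility, although how much it contributes to the extract's protection is unsettled.

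5. Recover water from each finished margarine so that an electrode can reach it. Fill a 0.25 L beaker, heat it at 80 °C for two hours, and pipette off the separated water. Handle the blanks identically so that all samples have the same heating history.

6. Cool the water to room temperature and read it with a glass electrode calibrated at pH 4.01 and 7. Record the value beside the oxidation results to document the match.

7. Rank tea and rosemary by how far each holds peroxide and anisidine values below those of the pH-adjusted blank.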